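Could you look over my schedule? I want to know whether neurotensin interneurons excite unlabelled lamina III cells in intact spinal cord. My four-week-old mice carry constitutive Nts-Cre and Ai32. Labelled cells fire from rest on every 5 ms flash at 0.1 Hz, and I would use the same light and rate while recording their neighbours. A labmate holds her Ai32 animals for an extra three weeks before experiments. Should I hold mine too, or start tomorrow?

Start tomorrow with the settings you have. A three-week delay matters when tamoxifen switches Ai32 on, because recently recombined cells can have too little photocurrent to reach threshold. Your Cre is constitutive, so opsin has been building since development, and your recordings already show that the cells fire at the intended rate. Patch each lamina III neuron, deliver ten 5 ms flashes at 0.1 Hz, and look for currents with short, steady latencies. Confirm candidate direct inputs in tetrodotoxin plus 4-aminopyridine as usual.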